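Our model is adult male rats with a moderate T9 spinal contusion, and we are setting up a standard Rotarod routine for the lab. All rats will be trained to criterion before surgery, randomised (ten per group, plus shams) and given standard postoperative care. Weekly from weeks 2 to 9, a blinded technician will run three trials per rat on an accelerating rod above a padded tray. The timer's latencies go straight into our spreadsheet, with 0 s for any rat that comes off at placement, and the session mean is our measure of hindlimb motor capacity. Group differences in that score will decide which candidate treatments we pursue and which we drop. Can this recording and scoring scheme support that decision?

For this scheme to rank treatments, group differences in latency must reflect differences in hindlimb capacity. Randomisation handles baseline variation, blinding limits handling bias, and pretraining establishes that each rat could do the task before surgery. None of these establishes that a trial after injury ends because the hindlimbs fail.

A floor effect is one risk, since moderately contused rats may barely support their weight at week 2. Later sessions may recover some range, but only if the latencies are interpretable. Forelimb gripping is another, because T9 injury spares the forelimbs, and the timer keeps running while a rat clings or drags itself along.

The weakest point is the assumption that coming off means falling. Each rat faces 24 trials in which leaving the rod ends an effortful, possibly painful task with a soft landing. A capable rat can therefore learn to drop off at placement, earning the same zero as one unable to stand. Trials of 60, 60 and 0 s average 40 s, a loss of one third despite demonstrated ability.

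This error need not cancel between groups. A treatment that alters pain or anxiety could change willingness to stay on, and better recovery could make deliberate dismounting easier. Shams do not share these effects. Discarding all zeros would also bias the result by removing true failures, and the timer alone cannot separate the two afterwards.

The scheme therefore cannot safely support the decision as written. The Rotarod schedule can stay, with two changes. First, each ending should be classified blind from video as a fall, passive rotation or deliberate dismount, with timing stopped at passive rotation, inability scored as zero, and refusals repeated once, then recorded as missing and reported by group. Second, pursuing or dropping a treatment should require agreement with blinded open-field hindlimb scoring on the BBB scale.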